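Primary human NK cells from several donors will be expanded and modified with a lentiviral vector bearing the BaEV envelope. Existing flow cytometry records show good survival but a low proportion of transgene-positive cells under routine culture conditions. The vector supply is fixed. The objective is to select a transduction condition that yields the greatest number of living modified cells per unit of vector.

The primary condition will be a 24-hour exposure in medium adjusted with methylcellulose to 3 centipoise after all additions. Routine medium lies well below this optimum, and dose escalation compensates poorly. We anticipate an increase of about five- to eightfold with survival preserved, provided the cells express the envelope's receptors. Commercial enhancers will be left out, being weaker and not additive. As supporting data are limited and excessive thickening reduces the benefit, each donor will also supply unthickened, 2 and 5 centipoise cultures. Day-nine viable positive counts will be compared within donors at one nonsaturating dose.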